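A hasty reader, seeing a peptide left uncyclised by the enzyme ProcM, would call the enzyme inactive. Yet the peptide's FLAG tag can prevent the reaction, possibly through its dense charge, and an HA tag allows it.

Likewise, yeast relying on a weakened Dbf2 kinase die when it receives a degradation tag, even with degradation switched off. The tag probably removes the last margin of activity. In both cases, the attachment helps decide what its carrier can do.

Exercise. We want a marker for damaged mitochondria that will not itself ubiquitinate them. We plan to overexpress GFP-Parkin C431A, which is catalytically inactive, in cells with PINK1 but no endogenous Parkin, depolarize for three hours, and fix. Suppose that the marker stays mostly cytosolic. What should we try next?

Solution. One fusion is speaking for the protein, although attachments can change which contacts hold. The mutant corresponds to the weakened kinase, and GFP to a tag chosen for convenience. Abandoning C431A now would discard a possible marker. The match is imperfect, however, because GFP is not the obstacle. The mutant cannot deposit the ubiquitin that PINK1 phosphorylates into further docking sites, so shrinking the tag to HA will not help.

Self-associating tags are known to bypass this feedback, probably because each molecule docked on scarce phospho-ubiquitin brings partners along. The same clustering can trap transient contacts with E2 enzymes for imaging. Replace GFP with dimeric GST or oligomeric Ash, and detect the fusion by immunostaining. Score over 100 cells in each of three experiments, alongside vehicle controls. Include a version carrying A320R, which disrupts phospho-ubiquitin binding and should remain cytosolic.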